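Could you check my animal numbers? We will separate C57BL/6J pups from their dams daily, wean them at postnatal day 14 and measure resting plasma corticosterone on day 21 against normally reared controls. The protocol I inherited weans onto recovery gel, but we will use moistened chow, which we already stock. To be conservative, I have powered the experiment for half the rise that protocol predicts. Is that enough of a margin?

Halving is no safeguard, because changing the food can erase the rise. Pups on moistened chow tend to stay near control weight and corticosterone. Low-protein, vitamin-free gel alone leaves them lighter with higher corticosterone, possibly through malnutrition.

The evidence is limited, so pilot several litters each of controls, separated pups on chow and separated pups on gel, with humane growth endpoints. Using your chosen diet's difference from controls, calculate litters per group as 16 × (SD of litter means/difference)². If chow gives almost no difference, consider measuring stress reactivity, or use gel and report combined separation and nutritional stress.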